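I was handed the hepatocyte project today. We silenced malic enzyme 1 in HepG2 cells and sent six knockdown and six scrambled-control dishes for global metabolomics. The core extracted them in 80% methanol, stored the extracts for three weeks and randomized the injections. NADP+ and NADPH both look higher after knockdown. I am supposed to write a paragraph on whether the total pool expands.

I can't give a direction yet. These cofactors degrade and interconvert in generic extracts, and the knockdown could alter both those losses and ion suppression. Every replicate would share that bias, so even the sign could be wrong. How often this happens is unclear, so I need to measure it here.

First I'll check nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent reactions. Conflict would warn me, although agreement wouldn't settle it.

The real job is five fresh wells per group, plus parallel protein wells. I'll remove the medium and immediately add cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid. After three minutes on ice, I'll add 9 µL of 15% ammonium bicarbonate per 100 µL, since lingering acid destroys NADPH. Then I'll spin cold and run targeted LC-MS that day against fresh curves for each form.

Separate spikes of each cofactor, added at extraction in both groups, will reveal losses and conversion. If recovery differences are well below the effect, I'll report summed moles per protein, with a fold change and confidence interval, noting any disagreement with the core.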